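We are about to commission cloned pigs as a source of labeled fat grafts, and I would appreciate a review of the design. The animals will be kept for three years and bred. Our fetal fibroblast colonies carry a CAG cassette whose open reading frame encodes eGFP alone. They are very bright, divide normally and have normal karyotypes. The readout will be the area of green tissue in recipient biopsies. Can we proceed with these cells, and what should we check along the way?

Your cassette encodes free eGFP, with no histone attached. The concern with CAG in long-lived pigs arises when it drives H2B-eGFP, where normal piglets can develop severe neurodegeneration at three to five months, probably from excess fusion protein. Pigs tolerate CAG-driven free GFP, so go ahead with your cells. You have no reason here to rebuild the line around a weaker endogenous promoter.

1. Choose two or three colonies with strong, uniform fluorescence, and freeze early-passage stocks.
2. Confirm that the cassette is intact, and determine its copy number and location. A single insertion site simplifies breeding.
3. Perform nuclear transfer and give the piglets the routine veterinary care appropriate for clones.
4. Check expression in founder fat against a wild-type sample, since transgenes can be silenced unevenly. Fix the tissue before freezing so that soluble GFP stays in place.
5. Breed to wild types, expecting about half carriers from a single hemizygous insertion, and confirm expression in the offspring.

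When measuring graft area, set the fluorescence threshold using ungrafted recipient fat.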